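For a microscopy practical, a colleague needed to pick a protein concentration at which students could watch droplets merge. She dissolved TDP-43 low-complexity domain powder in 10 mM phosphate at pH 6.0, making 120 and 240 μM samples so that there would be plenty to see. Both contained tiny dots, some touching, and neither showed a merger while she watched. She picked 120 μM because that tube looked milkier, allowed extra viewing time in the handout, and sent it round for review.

Choosing the milkier tube would probably leave the class watching droplets stick together without fusing. Cloudiness reflects both droplet size and number, and does not measure whether contacts merge. Both samples are likely to be several times too concentrated.

Her reasoning is understandable. At equilibrium, the droplet volume fraction is (C − Csat)/(Cdense − Csat), where C is total protein, Csat the saturation concentration and Cdense the concentration inside droplets. But a sticky domain dissolved straight into low-salt buffer can get stuck before its droplets grow. Extra protein then gives smaller droplets and sometimes a clearer tube. Her less milky sample should not be taken as close to saturation, and a longer wait is unlikely to help.

I recommend these revisions.

1. Make fresh samples at 20, 40 and 80 μM. Expect the best fusion near 40 μM, with droplets a few micrometers wide and poorer results on either side.
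2. Bring all samples to the same final pH, since acid left from purification increases with the powder added.
3. View them at one fixed age. Record diameters and the share of touching pairs that become one sphere, and choose on those grounds.
4. Dilute the 240 μM preparation twofold with its own buffer and watch for several minutes. It may turn cloudier as droplets enlarge, even if it remains too concentrated to fuse.
5. Run a thioflavin T time course before dismissing the dots as aggregates, and fit the class's viewing within the lag phase.
6. If an additive is acceptable, try 20 ng/μL yeast RNA with 100 μM protein as a fallback. Judge it by microscopy, because fusion can return with little change in cloudiness.

Support for these values is thin and comes from a single tagged construct. She should rehearse with the actual class batch and screen again if the salt, pH or preparation changes.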